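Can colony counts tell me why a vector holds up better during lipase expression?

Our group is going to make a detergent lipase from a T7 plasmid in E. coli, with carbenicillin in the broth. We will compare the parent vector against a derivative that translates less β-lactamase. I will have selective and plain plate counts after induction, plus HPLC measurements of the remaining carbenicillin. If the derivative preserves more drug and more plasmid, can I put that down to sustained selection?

Those measurements are not enough. You also need to know whether the derivative keeps its lead when the broth contains no carbenicillin. HPLC shows that the drug survives, but it says nothing about whether the plasmid's survival depends on it.

The two come apart in BL21(DE3) making superfolder GFP from pET15b in LB. There, reducing β-lactamase prolongs ampicillin's life and delays plasmid loss, yet the retention benefit is about as large without ampicillin. Whether selection contributes with a lipase or with carbenicillin is not established, so test it this way.

1. For each vector, identify a carbenicillin concentration that kills untransformed cells and gives full plating of carriers. Do not assume that the parent's dose suits the derivative, because killed carriers would be scored as having lost the plasmid.

2. Grow four induced cultures: parent with drug, derivative with drug, parent without drug and derivative without drug. The last two are what answer your question. Add uninduced counterparts to see whether loss requires expression.

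3. Take a time course. A workable starting schedule is induction at two hours, with samples six hours afterward and following overnight growth. Go earlier if empty cells dominate both cultures. With proteins other than GFP, the overnight difference is sometimes small or undetectable.

4. Divide colonies on selective agar by colonies on plain agar at the same dilution to get retention.

5. At each time, calculate derivative minus parent for the carbenicillin cultures, and again for the drug-free cultures.

If the lead narrows or vanishes without carbenicillin, you can say that selection contributes. If it holds, a lighter enzyme burden is one possible reason, though these counts cannot prove it. In that case, give the HPLC result on its own and describe the retention benefit as independent of selection during the expression run.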